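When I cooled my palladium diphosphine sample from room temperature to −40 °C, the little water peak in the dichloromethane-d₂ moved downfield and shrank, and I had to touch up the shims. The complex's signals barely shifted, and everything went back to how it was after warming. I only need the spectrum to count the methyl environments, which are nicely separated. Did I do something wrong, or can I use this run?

You did nothing wrong, and you can use the run. Everything you describe is normal on cooling a sample in dichloromethane-d₂, and the return to the original spectrum on warming shows that the complex came through intact.

The water peak moves downfield because hydrogen bonding increases as the temperature falls. It shrinks because water becomes much less soluble in cold dichloromethane, so some freezes out, and ice gives no visible signal in a solution spectrum. The shims drift because the solvent's density and magnetic susceptibility change and the probe itself cools, so touching them up was the right thing to do. Carbon-bound protons are generally much less sensitive to temperature, which is why your complex barely moved.

Go ahead and count the methyl environments, checking the integrals against a well-resolved ligand signal and leaving the water out of the tally. Bear in mind that methyls on or near phosphorus can appear as doublets, doublets of doublets or virtual triplets, so several lines may belong to one environment. If any pattern is ambiguous, a phosphorus-decoupled proton spectrum or an HSQC will settle it. Report the temperature with the shifts, and reference to the residual solvent signal at 5.32 ppm.

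For future cold runs, allow about ten minutes for the temperature to settle, then retune and shim. Drying the solvent over activated 3 Å sieves is only worthwhile if the water peak wanders onto a methyl signal.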